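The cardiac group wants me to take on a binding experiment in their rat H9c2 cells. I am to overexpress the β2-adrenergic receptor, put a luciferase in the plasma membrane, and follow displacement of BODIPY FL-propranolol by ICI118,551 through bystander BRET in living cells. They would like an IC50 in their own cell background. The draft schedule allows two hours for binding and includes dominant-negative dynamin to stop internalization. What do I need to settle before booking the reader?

The signal arises when tracer sits close to the membrane luciferase, so anything that changes local tracer density changes my reading. Blocking internalization doesn't guarantee simple competition. In HEK 293T cells overexpressing this receptor, low ICI118,551 concentrations raise the signal after two hours at room temperature, even with dominant-negative dynamin. A one-site competition model can't describe that. Incubation on ice restores the regular curve.

I can't assume that H9c2 cells either share the rise or escape it. Ice will be my default, and since the cell type is different, I'll run a matching warm plate.

1. I'll start from the HEK recipe, transfecting 80,000 cells per well in suspension in two white 96-well plates. Each well gets 0.2 μg receptor DNA, 0.01 μg membrane-targeted Gaussia luciferase DNA and 0.05 μg dynamin2A-K44A DNA.
2. The next day, I'll wash into modified Krebs–Ringer medium at pH 7.4.
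3. I'll add 300 nM BODIPY FL-(S)-propranolol and identical competitor series, reaching below 1 nM so that the low end is well covered. Each plate needs its own tracer-only and tracer-free wells.
4. One plate spends two hours on ice, and the other spends them at room temperature.
5. I'll add 5 μM native coelenterazine and read at 27 °C through 480/20 and 530/20 nm filters.
6. With R as the 530/480 ratio, I'll calculate 100 × (R − tracer-free R)/(tracer-only R − tracer-free R) and look for low doses exceeding 100%.

Cold changes binding rates and affinity, so the temperature must accompany the number I hand over. I expect the cold curve to fall regularly, and a rise on the warm plate alone will rule out bench incubations for these cells. I'll book the reader for two plates, fit the cold series to a one-site model, and give the group an IC50 labelled "two hours on ice".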